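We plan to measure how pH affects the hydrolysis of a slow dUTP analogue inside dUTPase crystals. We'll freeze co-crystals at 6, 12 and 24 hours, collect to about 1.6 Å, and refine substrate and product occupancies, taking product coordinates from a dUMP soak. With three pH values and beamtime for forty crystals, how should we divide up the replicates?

Before allocating them, notice that one component's shape will be settled in advance. When a fixed part of a model is wrong, the adjustable parts compensate, in every replicate alike. Force a simple curve for pollutant uptake by plastic through zero, ignoring the initial burst, and its rate constant swells while the fit still looks good.

Your fixed part is the soaked phosphate, which relaxes away from the attack axis. Phosphate made in the crystal can keep its inverted pose, even without ordered magnesium or leaving group. Its unmodelled oxygen could distort your occupancies or pass for a pH-dependent intermediate.

So reserve about a third of your slots for product references made by ageing the same co-crystals at each pH. Add no fresh analogue, and wait about 3/k, where k is the observed hydrolysis rate constant, sampling several ages. Require omit maps with a clear monophosphate and no β- or γ-phosphate. Then use the remaining slots for triplicates, refining substrate at q and the aged product at 1 − q.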